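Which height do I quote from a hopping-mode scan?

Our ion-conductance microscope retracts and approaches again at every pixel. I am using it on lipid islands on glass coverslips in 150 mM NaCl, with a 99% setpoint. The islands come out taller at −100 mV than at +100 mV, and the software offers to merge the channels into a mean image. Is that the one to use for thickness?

No. Each hop stops at a current threshold, and the gap remaining at that threshold depends on surface charge. It is widest near zero charge and narrows on both the positive and negative sides. Flipping the voltage approximately mirrors this curve, so a merged image still places strongly charged regions too low. Don't simply trust the positive channel either, since its error depends on the substrate.

Find somewhere that one bilayer sits on another of the same lipid, and measure that step. The two gaps then cancel. Without stacks, use AFM at about 100 pN, or estimate t = h − d_lipid + d_glass, using gaps simulated with a Poisson–Nernst–Planck model of your pipette and glass charge calibrated from approach curves at both voltages.

Keep both channels, because their difference tracks charge almost linearly. Lipid minus glass, in mC/m², is roughly 5.8 times h(−100) − h(+100) in nm.

This behaviour is established for continuous feedback and expected, but untested, for hopping. Check that stacked steps disappear on subtraction and agree with AFM.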